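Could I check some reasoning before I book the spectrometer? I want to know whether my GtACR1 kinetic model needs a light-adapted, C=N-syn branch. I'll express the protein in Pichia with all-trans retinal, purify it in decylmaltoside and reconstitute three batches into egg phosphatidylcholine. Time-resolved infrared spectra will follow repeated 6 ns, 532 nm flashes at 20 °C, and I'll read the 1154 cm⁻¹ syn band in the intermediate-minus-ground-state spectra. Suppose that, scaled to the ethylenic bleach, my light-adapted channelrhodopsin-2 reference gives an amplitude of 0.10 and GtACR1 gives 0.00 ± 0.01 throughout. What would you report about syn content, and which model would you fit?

The first thing I'd ask is whether a marker borrowed from channelrhodopsin-2 could be shifted or cancelled in GtACR1. It is mainly a vibration of the same retinal chromophore, so I'd expect a modest shift, which you would see by inspecting the neighbouring fingerprint region. Cancellation would need an opposing band of nearly equal size and matching kinetics at every delay. That is unlikely across intermediates that rise and decay at different rates.

The flashes also adapt the sample, so a long-lived syn state could accumulate in your pre-flash baseline. If it cycled, though, it should contribute its own difference bands. To stay hidden it would have to be nearly unresponsive at 532 nm, and its accumulation would shrink the signal. Comparing early and late flashes checks that at no extra cost.

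As for the preparation, added all-trans retinal doesn't lock the Schiff base in the anti form, and free retinal barely absorbs at 532 nm. Decylmaltoside and egg phosphatidylcholine may alter rates, but there is no particular reason for them to abolish a branch. Static lipid absorption subtracts out.

I'd book the time and, given those numbers, report no detectable C=N-syn photocycle under these conditions. If 0.01 is your standard error, the upper limit is about 0.02, or roughly a fifth of the reference signal, assuming comparable band strengths. That is a relative limit, not an absolute syn percentage. Fit a single C=N-anti photocycle, without a light-adapted syn branch.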